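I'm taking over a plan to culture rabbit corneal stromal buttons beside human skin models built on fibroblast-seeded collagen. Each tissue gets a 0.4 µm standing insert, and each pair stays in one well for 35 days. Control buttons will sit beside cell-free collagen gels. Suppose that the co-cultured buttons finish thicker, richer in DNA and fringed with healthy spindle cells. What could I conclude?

A reviewer's first thought would be an effect of the collagen itself, but the cell-free gels cover that.

What I can't take for granted is that an arrangement made on the first day still holds five weeks later, when some of its components can move and multiply. If they relocate, they can supply the very growth that they were supposed to be inducing from afar.

All three of my imagined findings fit that reading. A coat of dermal fibroblasts would thicken a button, add DNA and form a spindle-cell fringe. Staining for collagen I wouldn't distinguish it from corneal outgrowth, and good health says nothing about origin. I could announce regeneration by soluble factors when I had grown dermis on a cornea.

Skin-model fibroblasts can overgrow specimens in a separate 0.4 µm insert as early as three weeks in. It isn't a consistent finding across labs, and how they get there is unresolved. Until I've checked my own wells, though, I could say only that co-culture enlarged the buttons and that contact wasn't ruled out.

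To say more, I'll image each button before disturbing it, and stain the well floor and both sides of the membranes for nuclei. I'll test button and fringe for a human-specific marker, with skin model and unexposed cornea as references. I'll also add an arm fed filtered conditioned medium. Growth there would support contact independence, while no growth might only mean that the factor is unstable or that signaling must run both ways. I'll describe the fringe as corneal only if it tests free of the human marker.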